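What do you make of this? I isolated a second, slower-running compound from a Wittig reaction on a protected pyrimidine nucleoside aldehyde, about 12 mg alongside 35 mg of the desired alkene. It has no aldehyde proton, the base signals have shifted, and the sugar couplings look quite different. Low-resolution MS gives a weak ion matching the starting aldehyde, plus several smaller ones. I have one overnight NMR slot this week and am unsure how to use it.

My best bet is a cyclonucleoside, formed when the base closes onto the aldehyde carbon under the basic conditions. That would give the same mass, altered base signals and a differently puckered sugar, although the weak ion could be a fragment of something larger.

Check your existing proton spectrum first, with these candidates in mind:

1. Closure through C6 removes H6 and turns a uracil H5 into a singlet. If H5 and H6 have instead moved far upfield, suspect addition across that double bond.
2. A hydrate or hemiacetal retains normal base signals and can give the aldehyde ion in MS. Look for a 5′ carbon near 90 to 100 ppm. Evaporating a little from toluene may restore the aldehyde, making it reusable.
3. An aldol dimer shows two sets of sugar signals, so request electrospray HRMS extending beyond twice the mass.

For the overnight slot, put all 12 mg in dry deuterated DMSO so that OH couplings show. Run a proton, COSY, edited HSQC and HMBC, then spend any remaining time on NOESY. Give HMBC three or four hours, because correlations from H5′ into the base are your best evidence of closure. Skip the direct carbon spectrum.

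If it has cyclised, add fresh, dry aldehyde to preformed ylide in the cold, keeping phosphonium salt in excess over base. Should that fail, protect N3. Try that sooner with 2′-O-methyl or 2′-fluoro uridine, whose pucker may bring the uracil within reach of the aldehyde. Benzoylating N3 before freeing the 5′-hydroxyl curbs polar byproduct in their dibromoolefination, but your ylide may behave differently, so pilot it and check that the benzoyl survives.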